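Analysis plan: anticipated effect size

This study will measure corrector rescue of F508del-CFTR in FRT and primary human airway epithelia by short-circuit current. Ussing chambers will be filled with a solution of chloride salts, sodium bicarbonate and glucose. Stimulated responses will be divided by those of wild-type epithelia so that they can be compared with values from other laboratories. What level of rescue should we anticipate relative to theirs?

As drafted, the study should show less rescue than otherwise similar work done with phosphate in the bath. The proposed solution has none, which reduces stimulated current from corrected F508del-CFTR in both cell types. For lumacaftor, the expected value is around a third of that obtained with phosphate. Wild-type responses stay about the same, so normalization is not expected to bring the laboratories into agreement.

The plan is amended accordingly. Primary recordings will use Krebs-Ringer with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, in which we expect larger, though not necessarily maximal, rescued currents. Apical sodium will be retained for its probable role in phosphate uptake, and airway cultures will receive 10 μM apical amiloride to block sodium channels.

A subset of corrected epithelia will be run simultaneously without the phosphate salts, at equal potassium, chloride and pH. Smaller stimulated, CFTRinh-172-sensitive currents in that subset will confirm buffer dependence in our hands.

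We will apply no conversion factors, and will compare percent of wild-type only between studies with comparable buffers.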